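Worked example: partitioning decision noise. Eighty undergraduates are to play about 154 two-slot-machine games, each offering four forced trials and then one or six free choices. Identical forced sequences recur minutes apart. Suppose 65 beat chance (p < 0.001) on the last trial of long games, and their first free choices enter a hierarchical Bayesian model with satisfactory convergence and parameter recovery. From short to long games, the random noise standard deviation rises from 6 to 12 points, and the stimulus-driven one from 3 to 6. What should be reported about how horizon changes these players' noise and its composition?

The obvious reading is that a longer horizon doubles both kinds of noise and leaves their balance unchanged. Independent components add as variances, so total variance rises from 36 + 9 = 45 to 144 + 36 = 180. The random share is 80% in both cases.

Could excluding 15 of the 80 players distort this? They may well include the noisiest, so absolute noise could be higher in the full sample. However, the question concerns the 65 retained players, each of whom contributes to both horizons. They were also selected on the last trial of long games, whereas noise was estimated from first free choices, so the rule does not directly favour players whose early noise grows with horizon. The exclusion defines who is described and leaves the comparison intact.

Report that, among the 65 above-chance players, both noise standard deviations doubled, taking the total from about 6.7 to 13.4 points, and give the posterior intervals. At both horizons, the variance was about 80% random and 20% stimulus-driven.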